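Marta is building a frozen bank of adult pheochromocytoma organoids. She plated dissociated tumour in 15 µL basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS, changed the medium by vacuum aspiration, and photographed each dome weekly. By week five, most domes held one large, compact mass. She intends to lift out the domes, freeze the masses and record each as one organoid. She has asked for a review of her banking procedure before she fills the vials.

Marta should postpone freezing, because she may be banking the wrong material. In these cultures, cells can leave the dome and form organoids outside it from about day 14. Cells inside form a web at around three weeks, which contracts into a dense cluster at around four. Her masses fit that description, while any outside organoids would have escaped her photographs and could have been lost during aspiration.

I recommend the following changes.

1. Take a 4× tile scan from wall to wall today, covering the floor and the dome's depth, and examine structures at 10× or 20×. Repeat weekly. For future cultures, begin at plating and record the dome outline.
2. Before each feed, check whether outside organoids are attached or loose. Pipette gently from a clear spot, and inspect the spent medium before discarding it.
3. Tally outside organoids, inside organoid-like structures and dense clusters separately. Apply one size threshold across donors, and exclude plated aggregates wherever baseline images allow. Report organoids per viable cell plated, with location and day, omitting dense clusters.
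4. At harvest, save the medium and rinse organoids off the surrounding floor before dissolving the dome. Give dense clusters their own labelled tubes. Their role is unknown, and their markers resemble those of organoids, so staining cannot be relied on to resolve a mix-up.
5. Rescan the emptied well and compare recovery with the final count.

She should keep slow wells, since first passage can take five to nine weeks. She should also compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin, expecting weaker chromaffin staining and declining metanephrine secretion in culture.

Evidence for this growth pattern is thin, and the handling steps are precautions, so her own scans must establish where the organoids are. Recovery after freezing is unproven, and she should thaw a test vial before relying on the bank.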